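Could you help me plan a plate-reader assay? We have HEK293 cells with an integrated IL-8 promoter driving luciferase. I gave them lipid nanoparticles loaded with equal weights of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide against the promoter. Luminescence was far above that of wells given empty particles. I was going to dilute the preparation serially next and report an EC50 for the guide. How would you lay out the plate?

Use the first plate to dilute only MPH. In excess it can light up a reporter without a targeting guide, and diluting the whole preparation preserves that imbalance. Package the RNAs separately. Per 100,000 cells, fix dCas9-VP64 at 80 ng and guide at 100 ng. Across columns, run MPH from 100 to 0.1 ng, then zero. Include 0.6 ng, matching the tentative starting ratio of 0.8 : 0.00625 : 1 (dCas9-VP64 : MPH : guide). Alternate rows between targeting and scrambled MS2-loop guides. Measure your EC50 at the lowest MPH proportion giving near-maximal targeting-minus-scrambled luminescence, with scrambled near untreated.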